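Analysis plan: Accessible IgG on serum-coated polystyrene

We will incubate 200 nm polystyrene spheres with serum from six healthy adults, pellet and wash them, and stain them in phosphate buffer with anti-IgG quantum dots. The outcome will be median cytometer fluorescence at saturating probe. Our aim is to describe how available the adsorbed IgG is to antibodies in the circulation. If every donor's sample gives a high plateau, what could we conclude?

A high plateau would show that the firmly bound corona exposes IgG in buffer. It would overstate binding in serum, where we expect roughly 5–20% of that signal even with free IgG removed.

Each preparation will therefore be titrated in both buffer and 50% IgG-depleted serum, shaking for one hour at 37 °C. We will read samples unwashed at one particle concentration, initially 0.5 mg/mL, because each event sums many spheres. After subtracting probe-only blanks, we will divide the serum plateau by the buffer plateau.

Any drop will trigger two controls, with concentration restored after washing. Spheres given an hour in depleted serum, washed and stained in buffer will test for epitope loss or lasting coverage. Spheres stained in buffer, washed and read in depleted serum will test for optical interference or probe loss. Both should stay near the buffer value, since in this system serum hinders binding while present. Screening by loosely associated proteins is the probable cause, although serum might instead impair the probe.

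We will report both plateaus per donor, each as binding of this probe in that medium.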